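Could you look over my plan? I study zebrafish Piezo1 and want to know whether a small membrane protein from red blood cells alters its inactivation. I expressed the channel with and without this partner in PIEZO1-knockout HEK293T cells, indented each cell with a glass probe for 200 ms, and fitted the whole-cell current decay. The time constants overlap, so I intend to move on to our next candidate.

Dropping candidates with unchanged poke decay is customary, but it can discard real regulators. Cells relax under a stationary probe, probably closing channels even when inactivation is badly impaired.

Record both groups by cell-attached pressure clamp, using 500 ms suction steps at −60 mV. Compare peak divided by end-of-step current, averaged over three near-saturating pressures. Also compare how much 500 ms at −20 mmHg reduces an immediately following −60 mmHg response. Dismiss the partner only if both measures match. Findings vary between laboratories, so check whether poking and suction agree for your fish channel.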